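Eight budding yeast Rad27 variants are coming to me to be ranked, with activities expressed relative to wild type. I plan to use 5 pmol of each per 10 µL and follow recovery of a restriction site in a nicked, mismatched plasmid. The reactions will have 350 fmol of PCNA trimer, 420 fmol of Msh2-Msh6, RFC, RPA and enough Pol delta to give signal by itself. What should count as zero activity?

I should try Msh2-Msh6 without Rad27 as my zero. At this ratio to PCNA, it nearly erases Pol delta's displacement product, so subtracting the polymerase-only lane could make weak variants look dead.

I will check three nuclease-free tubes: core, core with Msh2-Msh6, and that mixture with 2.5 pmol of PCNA. Extra PCNA relieves suppression, as I would expect if Msh2-Msh6 is hoarding the clamp. I will score flap-slowed and mature fragments separately. Provided the signal is present, lost and then restored, I will rank by mature product above the second tube.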